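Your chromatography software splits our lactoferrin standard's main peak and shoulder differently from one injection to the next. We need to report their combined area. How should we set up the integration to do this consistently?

Integrate the main peak and shoulder as one peak on a single baseline. Event names vary between packages, but the approach is the same.

Overlay several standards and choose a window from just before the first rise to just after the tail returns to baseline, allowing for retention drift. Within it, turn off shoulder detection, tangent skimming and valley-to-valley baselines. Set the peak width from the whole feature, then raise it or adjust the slope threshold until the split disappears without clipping the tail.

If it still splits, use a timed group or area summation event over that window, with a common baseline and a perpendicular drop. The position of the drop then has no effect on the total. Calibrate on that summed area, and keep the minimum area setting low enough that the shoulder still counts in your lowest standard. A timed group is often the more robust choice, provided a blank and a sample matrix show nothing else in the window.

Reprocess six replicate injections and the full calibration, aiming for an area RSD of about 2% or better. If the total still varies, check where the baseline starts and ends, and anchor it at fixed times in flat regions. Save the processing method and apply it unchanged to standards and samples, so nobody needs to integrate by hand.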